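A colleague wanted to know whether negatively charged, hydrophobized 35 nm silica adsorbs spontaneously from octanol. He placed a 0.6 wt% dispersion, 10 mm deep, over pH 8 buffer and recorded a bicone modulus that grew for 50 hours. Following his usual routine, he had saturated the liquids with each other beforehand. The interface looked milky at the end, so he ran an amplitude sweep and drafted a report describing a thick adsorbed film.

The torque on a bicone does not reveal whether particles are attached to the interface or merely piled on it. Oil/water interfaces are usually negative and can repel negative silica despite its hydrophobic coating. Water dissolved in octanol, meanwhile, seems to reduce repulsion between particles, allowing aggregates to sink. His presaturation supplied that water from the outset and may have strengthened the artifact. A Stokes velocity of roughly ten micrometers per day offers no reassurance, since aggregates fall much faster.

First, he should test settling against water content. He needs dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, observed for 50 hours for haze and supernatant concentration. The vessels must match the cell's material and oil depth, because settling may not show in plastic tubes.

Second, he should estimate the deposit as N ≈ ΔcH/(0.6ρd) monolayers, where Δc is mass concentration lost, H is oil depth, ρ is particle density and d is diameter. If a tenth settled, Δc would be about 0.5 kg/m³. With a density of 2,200 kg/m³, that is around 100 monolayers.

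Third, if water promotes settling, he should repeat the run with dried octanol and interpret only the period before appreciable deposition. An amplitude sweep on sediment cannot be reported as a film property.

Fourth, he should measure pendant drop tension against a particle-free blank at several pH values, ideally with positive silica as a control. A decrease supports adsorption once impurities are ruled out, although no change leaves sparse adsorption possible.

Finally, he should weigh everything together. If tension is unchanged, the milkiness and missing plateau warrant the wording "probable sedimentation with no evidence of spontaneous adsorption."

The mechanism is supported only indirectly, and presaturation's effect on the modulus is inferred from settling, so his own tests must set the time limits. The same silica may still stabilize emulsions, where vigorous mixing can overcome the barrier.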